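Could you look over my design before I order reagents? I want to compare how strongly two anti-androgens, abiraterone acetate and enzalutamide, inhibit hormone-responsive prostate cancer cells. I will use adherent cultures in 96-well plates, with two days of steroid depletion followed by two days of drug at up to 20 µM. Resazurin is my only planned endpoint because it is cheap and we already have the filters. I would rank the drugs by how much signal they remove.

Please add a DNA quantification kit to your order and base the ranking on that, or on direct counts. With your schedule, either drug may increase resazurin fluorescence as the dose rises, although DNA and ATP barely move or decrease a little. The treated cells seem to convert more dye apiece, so a fluorescence ranking could mostly reflect that change.

I suggest the following plan.

1. Begin by varying cell density and incubation time until the dye response is linear. Try 3% reagent for two hours first.
2. Give both complete and depleted serum their own vehicle wells. Depletion alone lowers fluorescence, ATP and DNA, which makes the depleted vehicle the proper baseline for the drugs.
3. Reserve wells for drug and dye without cells. They test for a direct reaction only. They can look perfect, as can an untreated calibration curve, while your treated wells mislead you.
4. For each concentration of each drug, set up parallel wells for resazurin, DNA and ATP. Examine the cells' appearance before adding reagents.
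5. Correct for blanks and convert all readings to fractions of the baseline. Work out R = relative fluorescence / relative DNA. Resazurin inflates the DNA-based estimate of cell number by 100 × (R − 1) percent.
6. Repeat on independent cultures. Where R remains above one, describe the result as greater reducing activity per unit DNA. Conclude that cells multiplied only if DNA or counts increased, and use a dedicated assay before concluding that any died.

Be prepared for the DNA changes at 48 hours to be too small to separate the drugs. Also treat your first run as a pilot, since this behaviour is documented by a single laboratory in a narrow range of cells. Check it afresh whenever you change the drug, line, serum, exposure time or culture format.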